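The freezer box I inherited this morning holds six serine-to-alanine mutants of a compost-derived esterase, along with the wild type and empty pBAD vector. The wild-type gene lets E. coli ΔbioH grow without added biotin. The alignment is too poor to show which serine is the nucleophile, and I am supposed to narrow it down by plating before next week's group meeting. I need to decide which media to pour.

Most people would put arabinose in every plate and look for the blank streak. But I am selecting for just a few hundred biotin molecules per cell. With the protein overproduced, even the nucleophile mutant might manage that, leaving me six healthy streaks and no answer.

My deciding plate will therefore have no arabinose. I will use M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids, antibiotic and 0.1 U/mL avidin. A second version gets 0.02% arabinose, and a viability plate gets biotin in place of avidin. All eight strains go on each.

I need good wild-type growth and a blank vector streak before scoring. If basal expression is insufficient, I will add the least arabinose that supports the wild type. If all six mutants grow uninduced, I will try glucose and recheck the controls.

A mutant that grows only when induced goes to the top of my shortlist. So does one failing both selective plates, since such rescue is sparsely documented and may not occur here. Either could be unstable, so I will follow up with purified protein at 3 to 100 nM against the wild type.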